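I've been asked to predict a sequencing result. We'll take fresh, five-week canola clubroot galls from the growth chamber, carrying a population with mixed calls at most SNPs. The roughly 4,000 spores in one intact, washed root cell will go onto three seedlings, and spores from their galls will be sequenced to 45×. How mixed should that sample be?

Four thousand sounds like a generous sample, but these spores share a birthplace. When a crowd arises by multiplication in one closed space, its variety depends on the founders. One genotype probably dominates each root cell, and infecting seedlings may narrow things further. If I predicted a copy of the parent, I'd be far too high, and might dismiss a useful isolate as a sequencing fault.

So I expect near purity, with about 1% or fewer of SNPs mixed. An occasional isolate stays mixed, so I'll sequence the parent too and filter both alike, at a depth of at least 10 and a minor-allele frequency of at least 5%. Above about 1%, I'll re-isolate. Otherwise we have material fit for resistance tests, by a route that establishes much more dependably than single spores.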